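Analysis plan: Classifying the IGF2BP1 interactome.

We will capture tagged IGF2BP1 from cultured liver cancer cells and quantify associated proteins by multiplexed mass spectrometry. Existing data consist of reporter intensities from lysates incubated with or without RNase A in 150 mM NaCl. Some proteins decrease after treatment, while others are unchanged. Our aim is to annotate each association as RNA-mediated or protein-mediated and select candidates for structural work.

Unchanged proteins will remain unclassified for now, because RNA inside compact particles can escape digestion at 150 mM NaCl. We will digest fresh lysate with 100 µg/mL RNase A at 150, 450 and 600 mM, assigning each concentration its own undigested channel. Retention will be the bait-normalized intensity with enzyme divided by that without, across about four independent preparations.

Calls will use the highest concentration at which the control still contains the protein. Reduced retention will indicate RNA bridging, and retention throughout will suggest protein mediation. Proteins removed by salt alone will be retested at an intermediate concentration.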